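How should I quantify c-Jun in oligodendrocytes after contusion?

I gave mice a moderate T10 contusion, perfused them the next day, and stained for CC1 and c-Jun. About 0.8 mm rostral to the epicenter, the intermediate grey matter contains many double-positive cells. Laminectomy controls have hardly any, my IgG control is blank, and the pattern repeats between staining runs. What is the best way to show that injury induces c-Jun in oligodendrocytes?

The natural first move is to divide double-positive cells by all CC1-positive cells and compare groups. That could mislead you, because grey matter neurons near a contusion can themselves become CC1-positive by 24 hours. Your c-Jun may be neuronal.

Your controls do not settle this. The neuronal labelling is absent from shams, and neither blank IgG nor repeatability tells you which cells CC1 binds.

Suppose a fraction f of your CC1-positive cells are neurons. You then measure f × N + (1 − f) × O, with N and O being c-Jun positivity in those neurons and in real oligodendrocytes. If N exceeds O, raising f produces apparent induction without any oligodendrocyte changing.

Here is what I would do.

1. Score grey and white matter apart, matching distance from the epicenter across mice.
2. Add NeuN to CC1 and c-Jun. Estimate f by comparing cell-by-cell CC1 and NeuN overlap between injured and sham grey matter.
3. Look for big cell bodies with big, pale nuclei. Suspect neurons even when NeuN is missing, as it can fade after injury.
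4. Most importantly, insist on nuclear SOX10 plus CC1 for any grey matter oligodendrocyte. Work out c-Jun positivity for these cells and for neurons separately in each mouse.
5. See whether the increase holds in confirmed oligodendrocytes. Check white matter too, where CC1 stays usable, although a result there will not identify your grey matter cells.

If you cannot restain, write that c-Jun appears in grey matter cells of unresolved identity that may be neurons. Leave out "consistent with oligodendrocytes", and base any oligodendrocyte claim on white matter.

The evidence for this labelling is thin, and these checks have not been formally validated. Your oligodendrocytes may really respond, so measure f without assuming it is large.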